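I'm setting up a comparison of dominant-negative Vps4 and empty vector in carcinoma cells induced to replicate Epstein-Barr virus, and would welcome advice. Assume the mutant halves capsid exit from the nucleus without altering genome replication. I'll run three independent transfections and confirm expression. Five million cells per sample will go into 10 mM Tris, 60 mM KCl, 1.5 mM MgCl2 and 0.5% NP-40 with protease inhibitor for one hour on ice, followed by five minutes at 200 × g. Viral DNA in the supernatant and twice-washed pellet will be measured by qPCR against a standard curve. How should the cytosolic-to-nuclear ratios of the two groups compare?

The step to examine is the hour in NP-40, because it dissolves nuclear membranes as well as the plasma membrane. Capsids held between the nuclear membranes could therefore score as cytosolic. They would erase the difference if most blocked capsids collected there, but a scission defect should leave many upstream, inside the nucleus.

Leakage from the nuclear interior also matters, since nuclear viral DNA is abundant and lytic replication weakens the lamina. However, capsids and concatemers are too large to pass through pores, and cold buffer with magnesium and KCl generally preserves the lamina and chromatin that retain them. Background equal to the true control cytosolic signal would shift a mutant-to-control value of 0.5 to 0.75. Hiding the effect would take several times that.

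Cytoplasm carried into the pellet is a smaller worry. This detergent treatment should lyse nearly all cells, and the washed pellet will be dominated by nuclear viral DNA.

Expect a lower cytosolic-to-nuclear ratio with dominant-negative Vps4, ideally about half the vector value, and probably somewhat closer to it because of background and any untransfected cells. Running qPCR for a single-copy host gene in both fractions will show how much nuclear breakage contributes.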